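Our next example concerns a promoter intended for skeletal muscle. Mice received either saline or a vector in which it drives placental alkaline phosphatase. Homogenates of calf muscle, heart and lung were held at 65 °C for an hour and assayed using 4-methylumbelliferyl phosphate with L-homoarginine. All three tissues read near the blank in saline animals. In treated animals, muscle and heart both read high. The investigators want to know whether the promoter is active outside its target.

Yes, it is active in the heart. You may remember that this assay can mislead in mouse kidney, where native phosphatase activity can outlast the heat and the inhibitor, so that even saline animals read high. But look at what we have here. The organ in question is heart, and its own saline controls are low, which tells us that the suppression worked. So proceed normally. Subtract the saline heart mean from the treated heart mean, attach a confidence interval, and report cardiac expression for this capsid, route and dose.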